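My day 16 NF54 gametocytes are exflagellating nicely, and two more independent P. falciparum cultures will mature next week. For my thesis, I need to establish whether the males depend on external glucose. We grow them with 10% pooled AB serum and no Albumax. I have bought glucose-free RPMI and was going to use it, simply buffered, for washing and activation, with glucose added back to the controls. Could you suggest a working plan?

Put 0.1% human serum into that medium, including the washes. Without serum, exflagellation varies widely between runs even when glucose is plentiful, so your positive control would be untrustworthy. Your culture's 10% would hide the requirement by supplying roughly 500 µM glucose. At 0.1%, you add only about 5 µM, while half-maximal exflagellation takes around 100 µM.

Mix 20 µL serum into 20 mL buffered, glucose-free RPMI, divide it, and supplement one half with 2 g/L glucose. Wash each sample three times in its own medium at 37°C. Be quick and keep the timing equal, because ATP falls substantially within about 20 minutes of glucose withdrawal.

Activate in the same medium with 100 µM xanthurenic acid at room temperature. At 20 minutes, count centres against a same-culture control with glucose and 10% serum. Do not count rounding up, which starved males still manage.

This serum level has limited supporting evidence, so titrate your pool from 10% through 0.1% to zero in all three cultures. Choose a level that reliably matches the control with glucose and yields no centres without it.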